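Anyone mapping chromosome contacts in fixed tissue would assume that a slice left in enzyme overnight gets digested throughout. Yet the enzyme MboI cuts poorly in liver sections much thicker than ten micrometres, possibly because it struggles through the crosslinked tissue. What's in the tube, you see, needn't be what's inside the specimen. Now try another problem.

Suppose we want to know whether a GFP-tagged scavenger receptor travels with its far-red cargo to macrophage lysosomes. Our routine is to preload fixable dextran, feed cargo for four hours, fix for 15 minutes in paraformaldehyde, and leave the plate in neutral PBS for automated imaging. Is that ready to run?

Once more we're trusting immersion to reach an interior, and whatever it misses won't respond. For enzyme, read buffer. For thick tissue, read lysosomal membrane. GFP barely glows in acid, so if neutralization fails, we'll announce recycling or destruction of a receptor that's sitting right there.

In endothelial cells, fixing and storing at neutral pH can leave lysosomal GFP invisible until the membranes are opened. The acid explanation is unproven, and for macrophages we have only grounds to check. You needn't slice anything. Give half the wells 0.25 milligrams per millilitre of saponin in neutral PBS, for twenty minutes at room temperature. Compare dextran-positive compartments at the same exposure, and if they turn greener, make that step part of the routine.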